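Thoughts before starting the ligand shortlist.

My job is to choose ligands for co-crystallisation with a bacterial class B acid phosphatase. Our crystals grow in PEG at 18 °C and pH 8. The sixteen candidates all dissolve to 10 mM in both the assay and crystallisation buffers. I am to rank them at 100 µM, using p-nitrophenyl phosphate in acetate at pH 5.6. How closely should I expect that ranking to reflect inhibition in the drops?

Precipitation would ordinarily be my first concern, but these compounds are soluble far above the test concentration.

I am, though, selecting in one environment for use in another. An effect on an enzyme needn't survive such a move in either size or direction. With the assay over two pH units below the drops, I could underrate a good ligand and never set it up.

So I can't assume the ranking will hold. Class B inhibition can strengthen severalfold at pH 8, and in class C, acidic stimulation can turn into alkaline inhibition. Those sparse, unexplained observations don't tell me what my sixteen will do. I'll assay every one at both pH 5.6 and pH 8 before dropping any, letting the slower reactions run longer. After quenching in NaOH, I'll divide by the vehicle rate for each pH and use the pH 8 ranking to order the crystal trials.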